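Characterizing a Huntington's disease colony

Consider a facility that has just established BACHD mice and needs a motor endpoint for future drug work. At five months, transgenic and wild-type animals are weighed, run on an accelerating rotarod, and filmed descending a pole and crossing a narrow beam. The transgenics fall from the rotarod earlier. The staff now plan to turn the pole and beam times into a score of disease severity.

A score that treats longer times as worse could rank these animals backward. Between 2 and 12 months, BACHD mice can finish both tasks ahead of wild-types, on the pole by roughly one to two standard deviations. Sliding, weak braking or eagerness to leave a height might explain this, although none is established.

Always pair time with errors. From the films, count pole slides, falls and beam slips, and score starting latency, turning time and total time separately. Compare genotypes with two-sided tests, then repeat using only controlled descents, stating how many trials each genotype lost. Repeat again with mutants within two standard deviations of mean wild-type weight. A quick finish with extra slips and early rotarod falls is consistent with impairment.

For drug work, make slips or rotarod performance the primary endpoint, and define benefit as movement toward wild-type values, even when that means slowing down.

Set expectations afresh for each model, age and task. Young N171-82Q mice also tend to descend quickly, whereas six-month-old zQ175 heterozygotes tend to be slow. These patterns come from one laboratory and other reports are mixed, so confirm them on your own equipment.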